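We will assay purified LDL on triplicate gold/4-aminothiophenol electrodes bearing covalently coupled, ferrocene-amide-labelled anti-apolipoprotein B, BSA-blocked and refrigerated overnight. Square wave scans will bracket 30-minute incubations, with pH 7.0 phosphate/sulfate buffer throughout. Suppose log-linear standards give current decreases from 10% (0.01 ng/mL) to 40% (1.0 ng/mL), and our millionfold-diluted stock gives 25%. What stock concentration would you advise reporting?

Our standards span 30 percentage points over two decades, giving 15 points per decade. A 25% decrease is one decade above 0.01 ng/mL, which puts the diluted sample at 0.10 ng/mL.

Could loss of ferrocene be masquerading as binding? The label is held by an amide bond, stable at neutral pH, and anything lost overnight is gone before our baseline scan. Oxidised ferrocene is more vulnerable, but we generate it only briefly during scanning. What matters is loss between the paired scans, and standards experience the same buffer and 30-minute interval. For a twofold error, we would need about 4.5 percentage points of extra loss in the sample alone. Nothing here suggests such a difference.

What else separates sample from standards? The stock's original buffer is diluted a millionfold, so it is negligible. LDL could stick to tubes during dilution, and that would cancel only to the extent that handling matches. However, both are purified LDL brought to the same concentration range in the same buffer. A twofold error would require the sample's recovery to be half that of the standards, which is unlikely with comparable preparation.

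Multiplying 0.10 ng/mL by one million, we should report about 0.10 mg/mL (100 µg/mL), on the same mass basis as the standards, whether that is LDL protein or whole particle.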